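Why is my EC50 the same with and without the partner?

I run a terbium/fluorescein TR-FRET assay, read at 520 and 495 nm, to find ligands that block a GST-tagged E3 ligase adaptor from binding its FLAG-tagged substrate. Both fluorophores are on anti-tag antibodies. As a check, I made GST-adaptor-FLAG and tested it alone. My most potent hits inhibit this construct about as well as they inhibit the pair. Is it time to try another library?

Not yet. Your check contains the very protein you want the compounds to bind, so activity there does not establish an artefact. GST dimerises, and some energy transfer may occur between neighbouring fusion molecules. A ligand that changed their association could dim the signal without any substrate. That explanation is plausible but unproven. Matching EC50s do not settle anything either, since a single binding event could cause both responses.

Hold on to the hits and work through these steps.

1. Make GST-FLAG with no adaptor. This is the essential missing control. Adjust GST-adaptor-FLAG until its signal matches the primary assay, then use GST-FLAG at that concentration so that GST dimerisation is comparable. Keep the antibodies and buffer identical.

2. Titrate each compound against the pair and both controls. For your dyes, take R = emission at 520 nm / emission at 495 nm. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Look at the raw donor readings for quenching or compound fluorescence.

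3. Read the controls together. Discard a compound if it inhibits GST-FLAG at doses comparable to those that inhibit the pair. If it inhibits GST-adaptor-FLAG but spares GST-FLAG, keep it as a possible adaptor ligand. If it affects neither control, keep it with its binding site marked unknown.

4. Test binding to adaptor lacking GST, by surface plasmon resonance or thermophoresis. Run the hits that affected neither control alongside for comparison.

5. Check that the endogenous complex is disrupted by co-immunoprecipitation, dividing recovered partner by recovered bait. Then test adaptor function in cells, for example by following substrate turnover.

Be aware that support for this interpretation is limited, and its predictive value is unknown. A compound that aggregates or denatures your adaptor could give the same pattern. Binding affinity may also be considerably weaker than the EC50 suggests, and a real binder may do nothing in cells. Steps 4 and 5 are how you find out for your own compounds.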